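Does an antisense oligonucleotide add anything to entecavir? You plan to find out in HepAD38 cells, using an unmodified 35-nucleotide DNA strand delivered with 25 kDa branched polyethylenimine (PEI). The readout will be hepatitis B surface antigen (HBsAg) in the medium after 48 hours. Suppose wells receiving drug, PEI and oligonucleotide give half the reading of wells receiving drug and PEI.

**1. Does this show an added benefit from targeting?**

No. In HepAD38 cells, branched PEI with non-targeting DNA this long roughly halves HBsAg anyway.

**2. Would DNA-only or PEI-plus-plasmid wells expose that?**

They would not, because the drop requires PEI and short DNA together.

**3. What should you run?**

If restricted to PEI, first try drug plus a non-targeting complex as the baseline, matching length, strandedness, chemistry, dose and carrier ratio, and check it against drug plus PEI. Given a choice, switch to X-tremeGENE 9 or One-step DNA Transfecter, which avoid the drop, and compare targeting with non-targeting strands at equal entecavir doses.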